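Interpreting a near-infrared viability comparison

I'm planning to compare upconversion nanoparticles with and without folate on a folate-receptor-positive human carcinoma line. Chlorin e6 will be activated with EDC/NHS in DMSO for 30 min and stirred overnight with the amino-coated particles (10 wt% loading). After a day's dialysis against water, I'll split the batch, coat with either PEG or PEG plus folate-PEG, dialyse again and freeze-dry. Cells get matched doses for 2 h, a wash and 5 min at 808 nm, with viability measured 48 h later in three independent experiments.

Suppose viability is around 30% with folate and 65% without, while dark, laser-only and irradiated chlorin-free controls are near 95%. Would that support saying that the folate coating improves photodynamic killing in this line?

Let's trace what has to happen for a cell to die. The particle absorbs 808 nm light and passes energy to nearby chlorin e6, which makes singlet oxygen. With dark, laser-only and irradiated chlorin-free controls near 95%, we know that killing needs both light and chlorin, and that heating alone contributes little.

Now suppose chlorin comes off during incubation or in endosomes. EDC/NHS coupling gives amide bonds, which readily survive two hours at mildly acidic pH. Water dialysis could leave some merely adsorbed chlorin, and that fraction might escape. But free chlorin barely absorbs at 808 nm, so losing it would weaken killing, and we can see that enough remains coupled to work in both groups. To create the difference, loss would have to be much greater from the PEG-only particles, which is unlikely with the same linkage and largely the same coat.

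Next we ask whether the folate particles simply carry more drug or settle more readily after freeze-drying. If we use a rough exponential survival model, 30% versus 65% needs nearly three times the effective dose. Because we split one loaded batch and process both halves alike, a loading difference that large is implausible. Folate could alter dispersion or nonspecific sticking, and a size measurement after resuspension would help check that, but it mainly bears on why the coating helps.

So yes, we can say that the folate coating improves photodynamic killing in this line under these conditions, with viability loss of about 70% versus 35%. Greater uptake through the folate receptor is the likeliest explanation. To claim that mechanism as well, we would want to see excess free folate or receptor knockdown narrow the gap.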